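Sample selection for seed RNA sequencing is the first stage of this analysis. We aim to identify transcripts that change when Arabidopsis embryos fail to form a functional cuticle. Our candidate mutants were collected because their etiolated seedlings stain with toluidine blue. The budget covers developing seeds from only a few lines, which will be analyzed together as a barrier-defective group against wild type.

Admit lines to the defective group only after staining their embryos. Seedling leakage can arise after germination, so selecting on it could dilute the expression contrast with lines whose embryos seal normally.

Dissect many stage-matched embryos at full expansion, before drying. Set that age with a wild-type staining series, because normal embryos remain permeable until around mid torpedo and tighten gradually afterwards. Treat intact specimens for one minute with 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween 20, then rinse five times in tap water. Sequence lines that stain clearly more than wild type.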